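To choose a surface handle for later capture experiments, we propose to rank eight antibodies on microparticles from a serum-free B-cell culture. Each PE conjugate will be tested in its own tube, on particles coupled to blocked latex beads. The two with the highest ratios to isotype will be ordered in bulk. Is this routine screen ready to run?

Colleague's review: Eight markers would normally raise fears of spectral spillover, but each tube holds only one colour.

However, the screen ranks probes without measuring the off-target binding of any of them. Because that binding differs from probe to probe, a ranking can promote the most adhesive over the most selective. On microparticles, an antibody can surpass its isotype and a particle-free blank with its antigen absent, so you might buy a handle for something your particles don't carry.

Before running, find cells confirmed to lack each antigen, and prepare their microparticles by the identical method. Stain equal amounts of test and negative particles with the same conjugate at the same concentration. Try all eight on blocked beads alone as well, since blocking isn't dependable in every lab. Where background remains, try staining and washing before coupling, still with the negative particles alongside. Rank by test minus negative fluorescence, and shortlist only antibodies whose margin consistently outstrips the variation among negative preparations.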